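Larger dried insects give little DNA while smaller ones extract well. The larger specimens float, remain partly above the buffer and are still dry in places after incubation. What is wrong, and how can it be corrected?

The larger specimens aren't getting wet, and buffer can only extract tissue that it reaches. Air trapped inside the body and under hairs or wings keeps them afloat, while the waxy cuticle repels water. Too little buffer or a tight tube makes it worse.

To tell these apart, push one down gently with a clean pipette tip. If it bobs up or has a silvery coat, trapped air is the problem. If it wedges or can't be covered, change the tube or volume. Use the narrowest tube that it enters freely, with a few millimetres of buffer above it, and keep the proteinase K concentration the same as you scale up.

For floaters, dip the specimen in 70 to 95% ethanol for 30 to 60 seconds, rinse in sterile water and transfer it straight to buffer. If your buffer lacks detergent, add about 0.1% Tween 20. Hold the insect under with clean nylon mesh or a trimmed pipette tip, and incubate at your usual temperature with gentle rocking. Check after 30 minutes, when it will be softer and safer to reposition.

If air persists, apply a gentle vacuum for a minute or two at room temperature, releasing it slowly, and repeat as needed. With the curator's permission, a fine pinprick through a membrane on the underside also lets buffer in. For very hairy or scaly insects, which soaking can spoil, extracting a leg is often better.

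Try this on two or three expendable specimens first, and scale up the binding buffer to match the lysate, or you will lose the extra DNA at purification. The ones that failed are worth soaking again, since their dry parts are still unextracted. If fully wetted specimens still yield poorly, their bodies may have decayed while drying, so switch to legs and a purification that retains short fragments.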